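A label takes up space and brings its own chemistry, so it can change what it reports. A light-driven ion pump tested in frog eggs may lose its current when a fluorescent protein is joined directly to its tail, possibly through obstruction or poor delivery to the surface.

Even dyes can meddle. When two peptide building blocks form fibres, their apparent mixing can depend on which carries which dye, probably because each dye alters their interactions differently. In both cases, placement shapes the result.

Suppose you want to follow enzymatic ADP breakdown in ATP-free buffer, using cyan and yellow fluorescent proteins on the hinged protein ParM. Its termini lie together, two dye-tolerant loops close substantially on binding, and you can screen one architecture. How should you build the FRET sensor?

The inviting sites are moving parts, where added bulk can get in the way. Like the tagged pump, ParM could look useless because of its labels: two insertions probably disturb folding or closure. And as the fibres suggest, one labelled version cannot speak for another, so dye tolerance is no assurance.

Neither example predicts the useful twist. On limited evidence, ParM's nearly stationary termini give more hits, probably because FRET responds to rotation as well as distance. Put one fluorophore on each end. Test all 25 pairings of five donors and five acceptors, native and circularly permuted, and select for reproducible, opposing changes in the two emission peaks when ADP is added.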